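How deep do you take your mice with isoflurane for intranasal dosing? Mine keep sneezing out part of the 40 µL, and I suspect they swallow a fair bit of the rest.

Aim for deep enough that the righting reflex and toe pinch response are gone and breathing is slow and regular, roughly one breath a second. Sneezing and swallowing usually mean the mouse is too light. Try 3 to 4% isoflurane in oxygen at about 1 L/min for two to three minutes, judging by the breathing. Gasping or long pauses mean too deep, so let it recover in air.

You only have about 20 to 30 seconds out of the chamber, so load the pipette first and take one mouse at a time. Hold it nearly upright with the neck straight and the mouth gently closed, without pressing on the throat. Place small drops at the nostrils, letting each be inhaled before the next, then keep it upright for another 20 to 30 seconds and let it recover somewhere warm.

Your 40 µL is a good volume for reaching the lungs. If they wake before you finish, give two lots of 20 µL with a brief return to the chamber between them.

Some swallowing is unavoidable. To check your technique, give Evans blue to a couple of mice in a terminal test and compare lungs and stomach a few minutes later. If delivery remains patchy, oropharyngeal aspiration is usually more consistent, provided you don't need nasal exposure and your protocol covers it.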